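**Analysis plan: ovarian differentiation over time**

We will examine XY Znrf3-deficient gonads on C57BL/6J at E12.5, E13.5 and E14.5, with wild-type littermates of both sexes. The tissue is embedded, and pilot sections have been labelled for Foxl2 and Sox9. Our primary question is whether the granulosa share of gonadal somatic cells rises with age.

Foxl2-positive, Sox9-negative cells in these mutants include expanded, feminised supporting-like cells that apparently extend beyond the rete. Removing rete and interstitium therefore still inflates granulosa counts. We will add Pax8, thresholded at negative-control background because Foxl2-rich supporting-like cells express it weakly. At each age, we will report 100 × Foxl2-positive cells lacking Sox9 and Pax8 / gonadal somatic cells, alongside the figure ignoring Pax8. Since this scheme is unvalidated and no known marker is decisive, any trend will remain provisional until single-cell transcriptomes from individual gonads, clustered with matched controls, confirm it.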